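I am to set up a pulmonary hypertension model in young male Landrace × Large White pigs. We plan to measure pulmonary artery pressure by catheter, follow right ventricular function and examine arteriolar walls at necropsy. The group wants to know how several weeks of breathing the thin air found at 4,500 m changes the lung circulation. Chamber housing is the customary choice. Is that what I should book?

If we wanted severe hypertension from blocked large arteries, I would flush in 15 cm silk strands over three weekly sessions. In pigs like these, that alone leaves mean pulmonary pressure near 50 mmHg four weeks later.

Our question is about altitude, though, so low oxygen is the very exposure we are studying. Plugging arteries cannot reproduce a whole lung breathing thin air. Chronic hypoxia is the right model. I will book the chamber, match its inspired oxygen pressure to 4,500 m and keep littermate controls in room air.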